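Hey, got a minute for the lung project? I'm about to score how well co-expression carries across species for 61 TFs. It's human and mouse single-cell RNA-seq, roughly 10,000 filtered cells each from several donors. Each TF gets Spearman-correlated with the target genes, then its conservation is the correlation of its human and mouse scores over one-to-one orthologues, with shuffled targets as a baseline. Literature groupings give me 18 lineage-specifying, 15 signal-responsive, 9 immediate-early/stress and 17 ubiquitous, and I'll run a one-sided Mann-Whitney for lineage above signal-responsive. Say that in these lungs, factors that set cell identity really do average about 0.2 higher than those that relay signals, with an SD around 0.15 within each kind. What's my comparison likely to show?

On those numbers, you should see a clear difference. A gap of 0.2 with an SD of 0.15 is about 1.3 standard deviations, so a randomly chosen lineage factor would outscore a randomly chosen signal-responsive one roughly 83% of the time. With 18 against 15, that gives a U of around 220 out of 270, a typical one-sided p near 0.001 and roughly 95% power or a little better.

What could weaken it is the fuzzy boundary between the categories, since some factors both specify identity and relay signals. But provided the literature labels are fixed before you see the scores, mistakes will tend to blur the groups together. Suppose two factors in each group really belong in the other. The expected gap shrinks to about 0.15, and you would still have roughly a three-in-four chance or better of detecting it. A rank test also limits the influence of any one factor. Erasing the difference would take widespread mislabelling, well beyond a few arguable cases.

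So the obvious reading holds. Expect the lineage-specifying factors to be significantly more conserved, with a median about 0.2 higher, or slightly less, and some overlap between the two distributions.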